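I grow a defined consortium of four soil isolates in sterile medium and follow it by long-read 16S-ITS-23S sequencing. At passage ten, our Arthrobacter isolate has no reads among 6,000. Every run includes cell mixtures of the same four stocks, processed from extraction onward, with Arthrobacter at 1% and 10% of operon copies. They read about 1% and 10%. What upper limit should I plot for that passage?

Plot 3/6,000, or 0.05% of operon copies, marked as an approximate 95% upper limit.

Read depth gives a false ceiling when a strain is poorly recovered, which can make even a plentiful genus disappear from long amplicon profiles. Your standards contain the identical isolate and return its expected proportions, so relative recovery is about one and ordinary sampling statistics apply.

Such recovery does not hold in every lab or workflow, so keep checking those mixtures on each run. Label this point "not detected" and carry on with the time course.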